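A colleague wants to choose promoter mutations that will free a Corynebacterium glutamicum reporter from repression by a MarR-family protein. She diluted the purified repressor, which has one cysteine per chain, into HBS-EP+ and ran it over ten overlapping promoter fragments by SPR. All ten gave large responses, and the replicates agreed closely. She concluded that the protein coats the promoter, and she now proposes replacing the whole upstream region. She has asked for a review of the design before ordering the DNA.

Pre-reduce the protein and repeat the screen with fresh 1 mM DTT in the running and dilution buffers, changing nothing else. The order should wait for that result. Her buffer had no reductant, and a lone cysteine is enough to join neighboring dimers. An instrument that senses mass can then register strong binding everywhere, even when the protein has one short operator. Agreement between replicates cannot exclude this. Less protein, more salt or competitor DNA would leave any disulfides intact and might suppress the real site.

If only a few fragments remain positive, oxidation was probably masking specificity. She should also run reduced, untreated and peroxide-treated protein on nonreducing SDS-PAGE and look for larger bands that vanish on reduction. This check matters because the frequency of the problem is unknown, and multimers on the chip are inferred. If reduction has no effect, the next suspects are electrostatic binding, aggregation and sticking to the surface.

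To obtain a map suitable for choosing mutations, she should proceed as follows.

1. Purify the repressor with 1 mM TCEP. Dilute and run it in 10 mM HEPES at pH 7.4, 150 mM NaCl, 3 mM EDTA, 0.05% Tween 20 and fresh 1 mM DTT.
2. Include an unrelated fragment, and inject 10, 100 and 1,000 nM so that a weak operator is detectable.
3. Divide each late, reference-subtracted response by Rmax and multiply by 100. For one dimer, Rmax = captured DNA response × (dimer mass/probe mass) × 0.78. Results far beyond 100% suggest multimers or several sites.
4. Shorten and align the positive fragments, then mutate the site they define, sparing the core promoter elements where possible.

Even a clear DTT effect would not show redox control in cells. That claim needs target transcript measurements under oxidant treatment and in a cysteine-to-serine mutant, whose DNA binding could itself be impaired.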